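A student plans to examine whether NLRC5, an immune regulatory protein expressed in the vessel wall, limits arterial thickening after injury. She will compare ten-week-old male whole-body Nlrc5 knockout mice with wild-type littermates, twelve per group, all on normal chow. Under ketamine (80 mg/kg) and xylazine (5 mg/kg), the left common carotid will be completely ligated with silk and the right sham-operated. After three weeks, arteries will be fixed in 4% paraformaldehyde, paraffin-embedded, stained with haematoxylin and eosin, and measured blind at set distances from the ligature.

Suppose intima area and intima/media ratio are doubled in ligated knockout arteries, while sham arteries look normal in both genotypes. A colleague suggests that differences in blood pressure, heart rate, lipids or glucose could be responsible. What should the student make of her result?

The groups share age, sex, background, diet, anaesthesia and surgery, and are measured at matched distances from the ligature. Processing shrinkage should affect both similarly and largely cancels in the intima/media ratio. Since absolute intima area also doubles, a thinner media cannot explain the result.

Systemic effects of the deletion would not automatically cancel. Nor do normal sham arteries exclude them, since a factor could matter only after injury. The question is how large they would need to be. Complete ligation drives thickening through arrested flow, local inflammation and smooth muscle migration and proliferation. Doubling that response systemically would probably take substantial hypertension, overt diabetes or marked hyperlipidaemia. Young, chow-fed mice without an atherogenic mutation are far from those states, and nothing described suggests that losing NLRC5 produces them. Small shifts in pressure, heart rate or metabolism are possible but unlikely to give a twofold effect. Tail-cuff readings and a blood sample would answer the colleague cheaply and will probably be similar between genotypes.

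The other difference is that the knockouts also lack NLRC5 in their leukocytes, which take part in the injury response. That limits any claim about which cells are responsible, but does not undermine the question of whether the protein restrains thickening.

The student should take the result as good evidence that NLRC5 limits neointimal thickening after carotid ligation, with no evident effect on uninjured arterial structure. The suggested haemodynamic and metabolic explanations are unlikely. Assigning the action specifically to vessel-wall cells would be a follow-up, using marrow chimeras or cell-specific deletion.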